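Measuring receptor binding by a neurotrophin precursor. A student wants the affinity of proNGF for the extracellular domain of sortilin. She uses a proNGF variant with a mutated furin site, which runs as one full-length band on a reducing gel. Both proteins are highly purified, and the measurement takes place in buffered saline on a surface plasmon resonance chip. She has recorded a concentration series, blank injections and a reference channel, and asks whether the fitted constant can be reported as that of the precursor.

The assay contains purified, full-length protein and no cells. A cleavage-site mutant needs fresh validation when it enters a new cell line, because that host's proteases may cut at a backup site and release mature-sized protein. Here the starting material is intact, and the buffer supplies no protease, so the usual analysis applies. Subtract the reference channel and blank injections, fit a suitable binding model, and inspect the residuals. For a one-to-one interaction, divide the dissociation rate constant by the association rate constant. Report the result as the affinity of the precursor variant.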